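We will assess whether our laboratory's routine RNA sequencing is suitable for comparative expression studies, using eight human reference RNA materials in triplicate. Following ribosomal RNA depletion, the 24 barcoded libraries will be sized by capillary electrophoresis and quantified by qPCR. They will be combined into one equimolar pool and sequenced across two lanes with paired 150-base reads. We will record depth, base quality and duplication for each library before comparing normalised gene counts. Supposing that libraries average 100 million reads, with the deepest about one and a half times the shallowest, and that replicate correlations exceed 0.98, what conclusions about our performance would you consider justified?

My first question is whether uneven depth could distort the comparison. A 1.5-fold spread around 100 million means roughly 80 to 120 million reads. A gene receiving 80 versus 120 counts has counting noise of about 11% versus 9%, and normalisation removes the difference in scale. The imbalance would need to be severalfold to matter much. Because both lanes receive the same pool, lane effects are also shared across samples.

Next I wonder how much a correlation of 0.98 tells me. Expression spans orders of magnitude, so even different, closely related RNAs can correlate that well, and a consistent bias leaves replicate agreement untouched. That limits claims about accuracy, although it gives me no reason to suspect poor libraries. The eight materials let me check directly whether differences between samples exceed replicate scatter.

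Assuming base quality and duplication are acceptable, I would conclude that pooling is well balanced, depth is ample and measurements are repeatable within this run. That supports ordinary gene-level comparisons within a batch. Before claiming sensitivity to subtle changes or accurate fold changes, I would confirm that the materials separate and that their ratios match available reference values. Reproducibility between batches remains untested.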